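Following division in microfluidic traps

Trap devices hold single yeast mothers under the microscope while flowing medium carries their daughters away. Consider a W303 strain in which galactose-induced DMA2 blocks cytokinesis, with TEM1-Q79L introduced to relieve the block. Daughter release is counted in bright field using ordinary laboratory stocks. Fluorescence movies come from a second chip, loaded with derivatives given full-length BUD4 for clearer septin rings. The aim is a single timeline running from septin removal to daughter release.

These chips cannot supply one timeline, because repairing BUD4 can change the rescue. Hyperactive Tem1 restores septin clearance and proliferation with either allele, but restores timely division only with W303's native truncation.

Load control, DMA2, TEM1-Q79L and combined strains in both BUD4 versions, all carrying identical septin and myosin tags. Confirm the block in each version. Record clearance, constriction and daughter release separately, checking division by DNA cytometry and growth by spotting. Build one timeline per allele, then compare them. The mechanism is unknown, so repeat this comparison for any other suppressor.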